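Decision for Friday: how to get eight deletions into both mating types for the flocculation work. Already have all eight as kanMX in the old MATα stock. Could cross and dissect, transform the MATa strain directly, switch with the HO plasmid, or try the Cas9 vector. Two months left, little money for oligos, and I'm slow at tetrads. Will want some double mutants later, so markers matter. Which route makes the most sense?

I'd transform the MATa strain directly. Amplify each deletion from its MATα strain with about 300 bp of flank on each side, which takes just sixteen short oligos and targets efficiently. Use about 1 µg per lithium acetate transformation, recover for three hours in YPD, and select on 200 µg/ml G418. Allow three weeks, keeping two PCR-verified clones each.

Meanwhile, swap copies of the MATα set to natMX using a cassette cut from a plasmid, and confirm G418 sensitivity. Doubles then come from crossing and selecting random spores on both drugs, with mating tests to exclude diploids.

If your old stock is the Σ1278b strain MLY40α, sequence RIM15 first. That strain has a stop at codon 406 that its MATa partner lacks. Any effect on flocculation is uncertain, but cross it out if present so your sets match.

Cross any deletion that resists transformation. HO adds plasmid loss and screening, while Cas9 mainly pays off for triples or unmarked deletions. If cells flocculate, disperse them with EDTA before streaking to avoid mixed colonies.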